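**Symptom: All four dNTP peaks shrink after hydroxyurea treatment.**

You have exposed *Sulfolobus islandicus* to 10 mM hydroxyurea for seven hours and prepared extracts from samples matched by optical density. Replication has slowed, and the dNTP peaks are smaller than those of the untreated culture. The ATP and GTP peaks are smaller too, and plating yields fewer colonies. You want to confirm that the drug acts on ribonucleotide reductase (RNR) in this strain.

Most people would first raise the dose to see whether the peaks shrink further. They probably will, but killing alone can produce that trend. Dead cells still scatter light after their nucleotides leak away, so matching optical density does not match intact cells.

**Likely cause:** The simultaneous loss of NTPs and colonies points toward death. The remaining cells may actually hold surplus dNTPs, because hydroxyurea can spare class II RNR while slower replication reduces consumption. This expectation does not extend to organisms dependent on a sensitive class I enzyme.

**Remedy:**

1. Repeat with several lower doses and shorter exposures, down to the least that still slows replication.
2. At every harvest, assess viability, count intact cells and obtain a DNA profile. Note any pileup in early S phase, since that can shift average pools.
3. Filter the same number of cells each time, around 3 × 10¹⁰, into ice-cold 10% trichloroacetic acid plus 15 mM MgCl₂.
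4. Quantify every dNTP and NTP, keeping the absolute values for your report.
5. Plot summed NTPs against intact cells extracted. If treated and control samples follow the same proportional relationship, compute R = (treated dNTP/ΣNTP) ÷ (control dNTP/ΣNTP).
6. If they do not, compare dNTPs per intact cell instead. Extra NTPs push R down and can create another false shortage, while NTP loss pushes it up.

**Reading the corrected data:** Supply is probably restricted if several dNTPs remain far below control. General starvation is unlikely if most are elevated. For *Sulfolobus*, plausible R values are about 2–3 for dATP, dGTP and dTTP, and as low as 0.5 for dCTP. That lone dip could affect forks, but it is insufficient evidence of RNR inhibition.

**Caution:** Support for these figures is limited to sparse data from one species, and other groups' findings are mixed. See whether the pattern repeats in your strain before assigning a mechanism.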